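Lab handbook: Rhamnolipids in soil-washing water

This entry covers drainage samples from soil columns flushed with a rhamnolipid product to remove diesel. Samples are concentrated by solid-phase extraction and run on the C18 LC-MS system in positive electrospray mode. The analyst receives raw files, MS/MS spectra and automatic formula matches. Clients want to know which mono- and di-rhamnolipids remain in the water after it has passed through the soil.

1. Run standards of both classes. The di-rhamnolipid should emerge first, and the following retention check works only if they separate.

2. Overlay sample traces for same-chain ions differing by 146.0579 Da, and accept both only if each peaks separately. This is the essential check, because the source can apparently add rhamnose to mono-rhamnolipids, giving ions that pass formula and MS/MS matching.

3. Where a weak heavier trace coincides exactly with a strong lighter one, provisionally enter the mono-rhamnolipid alone. Choosing the heavier ion as parent could report an absent compound and omit the real residue.

4. Match that peak's retention to the standards, since real di-rhamnolipids can lose sugar and intensity cannot prove the direction.

5. Inject pure mono-rhamnolipid near the extract's concentration and look for the heavier ion. Evidence for addition is narrow, with no established intensity cutoff, so our own source needs testing.

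6. Report coeluting partners as probable source artifacts, and mark identities lacking a standard or NMR as putative. Write "not detected" for missing di-rhamnolipids, because traces may remain.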